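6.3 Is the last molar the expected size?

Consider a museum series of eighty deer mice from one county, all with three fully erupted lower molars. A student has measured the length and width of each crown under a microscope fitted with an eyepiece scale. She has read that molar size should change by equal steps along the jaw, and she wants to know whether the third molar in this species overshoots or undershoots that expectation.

The question needs one answer for length and another for area, estimated as length × width. A long but narrow third molar can overshoot in one and undershoot in the other, and neither measure has proved superior. Using identical specimens, compute D = (M3 − 2M2 + M1)/M1 both ways, with a 95% bootstrap interval for each mean. Positive values indicate overshoot. State each direction with its measure, reserving an unqualified verdict for intervals on the same side of zero. Evidence of reversal is limited to one species, so let this comparison show whether it occurs here.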